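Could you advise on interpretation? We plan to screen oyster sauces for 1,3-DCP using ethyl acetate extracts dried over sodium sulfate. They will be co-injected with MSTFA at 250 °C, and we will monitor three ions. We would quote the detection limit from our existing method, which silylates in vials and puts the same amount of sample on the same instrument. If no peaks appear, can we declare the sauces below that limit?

Your borrowed limit assumes that vigorous conditions will give full conversion. But extra drive often strengthens a damaging process too, until the net yield falls. People who deliver DNA by bacterial mating meet this when surplus donors kill recipients through repeated mating, leaving fewer edited cells.

Your surplus is heat. It probably carries MSTFA, which boils near 130 °C, away before the alcohol is fully silylated. Your real detection limit could then be much higher than the one quoted, and a contaminated sauce could pass.

You would need to establish the limit for this injection, and I would optimize it first. An inlet near 100 °C can give the largest peaks, probably by keeping the reagent in place. The evidence across laboratories is inconsistent, so test 70, 100, 130 and 250 °C, four times each. Don't expect to match the vial method: about 45% is realistic, or about 85% with a 60 °C start, a 2 °C/s ramp to 250 °C and 120 seconds splitless. Then spike sauce at your reporting limit, and accept negatives only if those spikes are reliably detected.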